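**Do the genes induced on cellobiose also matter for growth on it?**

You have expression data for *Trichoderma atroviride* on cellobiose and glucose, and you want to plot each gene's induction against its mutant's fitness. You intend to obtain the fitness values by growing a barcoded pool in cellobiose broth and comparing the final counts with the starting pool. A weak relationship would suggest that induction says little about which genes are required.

**Likely problem:** A flat plot could reflect unreliable fitness values. On glucose, xylose and fructose, liquid mycelium scored against the starting pool correlates with its own replicates at only about 0.1. Scores like that cannot correlate strongly with expression, whatever the biology. New conidia from agar reach roughly 0.6, for reasons still to be worked out.

**Check:** From one batch of spores, with starting samples all prepared the same way, grow cellobiose and glucose triplicates in each format. Collect liquid mycelium after 48 hours and plate conidia after 84 hours at 28 °C. Calculate cellobiose-versus-glucose scores, on which the formats could prove closer. Compare replicate correlation, scatter and depletion of known utilization mutants. Don't rely on those mutants alone, since strong defects can appear even when most scores replicate badly.

**Action:** If neither format replicates, postpone the plot. If both do comparably well, match the format of your expression cultures. If agar is still plainly better, measure fitness spore to spore, and state with the plot that these scores cover sporulation as well as growth.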